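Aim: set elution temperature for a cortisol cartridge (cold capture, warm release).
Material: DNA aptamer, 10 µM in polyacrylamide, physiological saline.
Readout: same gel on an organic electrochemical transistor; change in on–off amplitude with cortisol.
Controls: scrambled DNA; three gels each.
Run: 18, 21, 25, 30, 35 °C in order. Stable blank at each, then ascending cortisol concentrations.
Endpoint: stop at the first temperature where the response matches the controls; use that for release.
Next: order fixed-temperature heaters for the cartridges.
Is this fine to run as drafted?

The heater has to make bound cortisol leave the gel, whereas the transistor reports how much its electrical response changes when cortisol is added. I need to know whether losing that response implies release.

Temperature will affect ionic conductivity and the transistor itself, but a fresh blank at each step and scrambled DNA controls deal reasonably with background shifts. Three gels should expose casting variation, and physiological saline is sensible if the cartridge uses it too. None of these establishes how much cortisol is bound.

That matters because the same gel sees ascending concentrations at 18 °C and then moves to the next temperature, with no demonstrated emptying in between. At 10 µM, the aptamer can be a substantial reservoir, and cortisol that dissociates may rebind repeatedly before escaping. Even after rinsing, a gel that is still loaded could give a stable blank. Further cortisol would then produce little change because the sites are occupied, and the response would resemble the scrambled control. The stopping rule could therefore select a temperature at which the gel is holding cortisol well, and stopping there would hide the mistake.

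Fresh gels would remove that ambiguity, but leave another. Cortisol is uncharged, so the signal presumably depends on the aptamer rearranging and altering its ionic surroundings. Warming could weaken that coupling while appreciable binding remains. Nor does a weak response show that elution finishes within a practical time and volume. I cannot say these problems will occur, but the draft could not distinguish them from success, and fixed heaters leave no room for adjustment.

I would hold the order and replace the endpoint with measured recovery. Load separate gels cold, wash them identically, and elute each at one candidate temperature using the cartridge's intended volume and time, keeping the scrambled controls. Measure cortisol in the loading solution, washes and eluate by immunoassay or mass spectrometry. Order heaters for the lowest temperature that reliably returns the required fraction of captured cortisol, and extend the range if 35 °C falls short.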